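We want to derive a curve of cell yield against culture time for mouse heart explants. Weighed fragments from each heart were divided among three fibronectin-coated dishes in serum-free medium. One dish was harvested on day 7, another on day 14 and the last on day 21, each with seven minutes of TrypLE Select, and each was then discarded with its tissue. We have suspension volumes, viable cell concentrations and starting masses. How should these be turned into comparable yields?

Begin with how a cell comes to be counted. It must leave the tissue, attach and spread, or descend from a cell that did so, and then be recovered. A count therefore depends on both the tissue's output and the surface available while the outgrowth formed.

If one serum-free dish is harvested repeatedly, that surface can change between counts. TrypLE probably strips fibronectin, so later yields may collapse even though cells still emerge. The mechanism is inferred, but it is the reason to apply 10 µg/mL fibronectin for 30 minutes after any collection from explants that will stay in culture.

Here, each dish was harvested once and discarded. Even the day 21 cells grew on a surface that had never met TrypLE. Whatever the enzyme did to the coating happened after all the measured growth, so neither recoating nor a correction is needed. The usual calculation follows.

1. Multiply the viable cell concentration C, corrected for any counting dilution, by the suspension volume V. The number recovered is N = C × V.
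2. Because more tissue generally supplies more cells, divide by the starting mass m in milligrams. The yield is Y = C × V / m.
3. Because hearts differ, compare times within each heart. The average net gain per day between two times is (Y₂ − Y₁) / (t₂ − t₁).
4. Plot each heart's yields against time, then summarize the mean and spread at each day. Treat the heart as the biological replicate.

Read the result as the viable cells recoverable per milligram in a first harvest at each culture age. It combines migration, division, death and recovery, so it is not a pure proliferation rate. If the curve levels off, waiting longer adds little yield under these conditions.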